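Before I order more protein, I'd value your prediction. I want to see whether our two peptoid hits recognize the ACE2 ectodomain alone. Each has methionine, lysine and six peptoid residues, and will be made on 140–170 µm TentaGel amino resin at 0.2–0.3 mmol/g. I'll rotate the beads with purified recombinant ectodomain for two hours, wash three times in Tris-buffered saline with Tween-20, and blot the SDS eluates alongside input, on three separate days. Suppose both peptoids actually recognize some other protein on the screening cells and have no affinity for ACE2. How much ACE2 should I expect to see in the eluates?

Your eluates will have been through a resin, a tube and three washes that the input never sees, so any background from those steps will not cancel in the comparison. The question is whether it could be large enough to resemble binding.

The main candidate is ACE2 sticking to the TentaGel itself. Its polystyrene core is hydrophobic, but most of the bead is grafted polyethylene glycol, which resists protein adsorption, and a glycoprotein of roughly 100 kDa reaches little of the interior. The lysine and any free amines could attract the acidic ectodomain, but physiological salt screens weak charge interactions and Tween suppresses weak hydrophobic ones. To mimic a convincing pull-down, the resin would have to hold something like a percent or more of the input through all three washes. That is unlikely for well-folded protein, although aggregated protein or strongly cationic side chains would raise the background.

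The other candidate is simple carryover. If each 1 ml wash leaves roughly 20 µl behind, three washes dilute the free protein about a hundred-thousand-fold, which is negligible. Protein adsorbed to the tube could contribute more, since SDS will strip it off, but moving the beads to a fresh tube before elution removes that source.

If neither peptoid binds ACE2, I would expect blank eluate lanes or a faint trace on long exposure, roughly under 1% of the protein offered, alongside a clear input band, on all three days. Go ahead and order the protein. Spin it before use, include Tween during binding, and load a known fraction of input so that you can judge recovery. A lane of resin carrying an unrelated peptoid would show where the background lies, but I would not expect the beads alone to give you a strong band.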